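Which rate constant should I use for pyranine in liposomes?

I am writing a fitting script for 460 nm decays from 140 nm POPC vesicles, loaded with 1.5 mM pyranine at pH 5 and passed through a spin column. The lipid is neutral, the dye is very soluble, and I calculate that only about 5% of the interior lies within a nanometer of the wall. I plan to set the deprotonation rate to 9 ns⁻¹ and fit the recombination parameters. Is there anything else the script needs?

Traces like yours come from dye sharing a tiny compartment with tens of millimolar inner-leaflet lipid. Your 5% describes volume, and it describes the dye only if the dye spreads evenly. Modest membrane affinity would break that assumption, which is the likely reason to expect a rate nearer half of 9 ns⁻¹.

So free that parameter, or its error will end up in your recombination terms. Initialize it at 5 ns⁻¹ (200 ps), permit 2 to 12 ns⁻¹, and determine it from the first part of the decay with the instrument response included. For the tail, multiply intensity by exp(t/5.5 ns). Its late log-log slope approximates −d/2, with d the diffusion dimensionality, unless buffer scavenging interferes.

Also, spin the samples just before measuring, and compare with unspun vesicles and plain dye in the same buffer. Leftover external pyranine can falsely confirm your 9.

The evidence here is slim and binding is unproven, so try anisotropy and a salt or loading series. Don't present the slower number as a surface rate, either. That takes a lipid-anchored probe.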